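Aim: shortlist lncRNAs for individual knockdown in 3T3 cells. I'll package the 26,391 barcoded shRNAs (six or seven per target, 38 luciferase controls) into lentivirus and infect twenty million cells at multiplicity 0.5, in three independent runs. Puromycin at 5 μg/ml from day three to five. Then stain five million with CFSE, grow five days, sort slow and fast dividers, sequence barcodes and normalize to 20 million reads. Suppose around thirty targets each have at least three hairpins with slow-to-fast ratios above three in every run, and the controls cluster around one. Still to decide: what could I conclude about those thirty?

The thirty are good candidates for lncRNAs that support normal proliferation in 3T3 cells, and I can take them forward to individual knockdown. Slowly dividing cells retain more CFSE, so enrichment in that fraction means a hairpin is associated with fewer divisions over the five days.

Could packaging, infection or puromycin have produced these hits by skewing the library? They will certainly leave some hairpins more abundant than others. However, the slow and fast fractions come from the same selected pool, so a hairpin's starting abundance cancels in the ratio. Skew would matter if hairpins became so scarce that a handful of cells determined the result. At multiplicity 0.5, roughly 40% of the cells are infected, giving about eight million, or 300 per hairpin. Staining five million retains about 190 per hairpin, and 20 million reads corresponds to about 750 each. The sorted fractions will hold fewer cells and the rarest hairpins will be noisy, but sampling noise is very unlikely to push three hairpins against one target above threefold in the same direction in three independent runs. Hairpins lost early would cost me possible hits, without undermining these thirty.

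The luciferase controls clustering around one show that carrying a hairpin and passing through staining and sorting does not itself shift cells into the slow fraction. Agreement among at least three different sequences per target also makes off-target effects a much less likely explanation than it would be for a single hairpin.

I'll rank the thirty by the number of concordant hairpins and their median enrichment. For each, I'll then use the best two or three hairpins individually, confirm transcript loss by RT-qPCR, and measure growth and EdU incorporation against the luciferase control.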